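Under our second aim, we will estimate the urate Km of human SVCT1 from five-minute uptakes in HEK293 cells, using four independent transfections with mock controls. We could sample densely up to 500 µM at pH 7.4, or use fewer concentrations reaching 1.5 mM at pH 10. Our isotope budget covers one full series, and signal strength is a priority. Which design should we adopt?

Review: This choice weighs a definite gain in range against a presumed loss of activity. Presumed losses easily get too much weight, since neither a substrate's ionisation nor a protein's behaviour in acid establishes what happens in alkali.

Allowing for urate dianion and stress, you might expect the second design to yield only two-fifths of the signal. Choosing the first for that reason could leave you with many points and too little curvature to define Km.

SVCT1's five-minute urate uptake is in fact similar at both pH values, on limited evidence and by an unknown mechanism. Reserve a little label to compare mock-subtracted clearance at 10 µM, matching sodium and using 20 mM CAPS at pH 10. If clearance holds up, with intact cells and linear uptake, adopt the alkaline design. Promise an approximate Km, specific to pH 10, because even 1.5 mM reaches only about half-saturation.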